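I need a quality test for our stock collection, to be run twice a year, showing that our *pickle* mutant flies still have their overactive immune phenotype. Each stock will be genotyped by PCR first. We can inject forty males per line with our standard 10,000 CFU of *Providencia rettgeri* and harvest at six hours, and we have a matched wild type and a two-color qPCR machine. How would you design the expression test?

**Best answer:** Most curators would fear mixed-up vials, but your genotyping will catch those. Think about the pass criterion, which requires one vigorously stimulated sample to outdo another. Whenever the reference sample already uses up a readout's range, a real excess goes unseen. It can also go unseen if the readout is sustained by an input that the missing regulator does not govern.

In your test, infected wild type probably uses up the range of the customary Diptericins, though nobody has proved that explanation. Toll supplies the extra input to *Defensin*. Either choice could fail a perfectly good stock, and you might throw it away believing that it had acquired suppressors.

Base the test on *Attacin D*. Six hours after this inoculum, it can show loss of an Imd inhibitor when Diptericins show nothing at all. Split each line into infected and unchallenged pools, and report 2^(−ΔΔCt) relative to infected wild type. Outcomes are not uniform across labs, so first confirm the increase in a trusted mutant stock, and set your pass threshold from those runs.

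Write the bacterium into the procedure too. Pickle represses transcription driven by Relish alone, and which transcripts qualify changes with the stimulus. Substituting heat-killed *E. coli* plus *Micrococcus luteus* for convenience can make even *AttD* depend on Toll as well, and hide the phenotype.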